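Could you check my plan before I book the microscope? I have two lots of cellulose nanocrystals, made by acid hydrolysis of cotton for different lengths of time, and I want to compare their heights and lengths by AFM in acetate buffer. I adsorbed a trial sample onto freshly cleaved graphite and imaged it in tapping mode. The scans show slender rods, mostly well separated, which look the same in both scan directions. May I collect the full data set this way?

Keep the graphite and collect your data as planned. The support becomes a concern with enzymatically synthesised sheets of short, p-nitrophenyl-labelled cello-oligomers. On graphite, that cellulose II material can appear as soft, round, poorly tracked features of believable height, so it should be imaged on mica. Your particles come from hydrolysed cotton and are native cellulose nanocrystals, which graphite holds well. Your clean rod images fit that expectation.

1. Prepare both lots on freshly cleaved graphite, with the same concentration, adsorption time and buffer.
2. Use a soft, sharp probe at the lowest force that gives stable tracking.
3. Scan several areas on independently prepared samples of each lot.
4. Select isolated rods with both ends visible, and leave out bundles and crossings.
5. Measure height against the neighbouring flat terrace, and measure length along the rod's axis.
6. Rescan an occasional field to confirm that nothing has moved.

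Report both distributions along with the imaging conditions. Use height to describe how slender the rods are, because the tip broadens their apparent width.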